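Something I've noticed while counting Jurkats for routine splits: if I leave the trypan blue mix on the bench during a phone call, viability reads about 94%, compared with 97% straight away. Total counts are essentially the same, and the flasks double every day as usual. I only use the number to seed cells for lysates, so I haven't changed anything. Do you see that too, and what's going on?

Yes, that's a well-known effect, and nothing is wrong with your cells. Trypan blue is mildly toxic, so the longer cells sit in it, the more of them become permeable and turn blue. They are still there to be counted, which is why the total holds steady while viability slips. The immediate reading is the better estimate, and 97% with daily doubling describes a healthy Jurkat culture.

A three-point difference is also close to the sampling noise when you count 100 to 200 cells, although a drop that always goes the same way fits dye exposure. It changes your seeding by about 3%, which is less than the usual 10% or so of hemocytometer error and won't matter for lysates.

You were right to leave things alone, but these habits will keep the number consistent:

1. Mix the cells one to one with 0.4% trypan blue just before loading, and count within three to five minutes.
2. If the phone rings first, leave the aliquot in medium and add the dye when you return. Resuspend it well, because Jurkats settle, and that can skew a count more than the dye does.
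3. If the mix has already sat for more than about ten minutes, make a fresh one, or simply seed from the total count.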